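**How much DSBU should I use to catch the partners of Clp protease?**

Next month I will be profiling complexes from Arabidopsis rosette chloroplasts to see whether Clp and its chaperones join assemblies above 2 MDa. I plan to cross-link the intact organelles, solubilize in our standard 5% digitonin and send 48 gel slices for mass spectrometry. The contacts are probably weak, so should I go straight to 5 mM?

**Best answer:** At that dose you can expect a lane without visible bands. Pretreating chloroplasts with DSBU cuts what digitonin brings out, and more linker makes it worse. Dodecyl maltoside won't save a 5 mM sample either. Adding DSBU after solubilization avoids the trouble, but captures only contacts that survive extraction.

For contacts inside the organelle, try SDS, odd as that sounds. It gives more protein and cross-links at 2–9 MDa than the gentle options, though I wouldn't call that ordering settled. Use a large-pore gel with 0.1% SDS in the cathode buffer, skip Coomassie in the sample and buffer, and trust the spectra over the weak stain.

Label masses as apparent, since Clp might merely run slowly. To check, spike cleared digitonin and dodecyl maltoside extracts with SDS and run them beside direct SDS extracts made with and without DSBU. Extra linker-dependent material atop the direct lane argues for recovery, and matching patterns argue for migration.

Go with 1 mM DSBU for 2 hours, then 1% (w/v) SDS for 20 minutes, both at room temperature.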